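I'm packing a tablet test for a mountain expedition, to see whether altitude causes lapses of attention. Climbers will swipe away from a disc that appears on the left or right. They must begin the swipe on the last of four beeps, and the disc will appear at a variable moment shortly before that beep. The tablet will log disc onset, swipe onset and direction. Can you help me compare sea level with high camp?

Compare swipes made after equal viewing times. In people's urgent eye movements, accuracy dips under chance about 100 ms after a cue they should avoid, then recovers. Fingers might differ, and labs' findings already do, but a similar dip would let swiping ahead of the beat masquerade as inattention.

Before leaving, pilot the test and plot accuracy against swipe onset minus disc onset. If it never flattens, try showing the disc earlier to sample well past 300 ms. Draw that curve at both altitudes, and count lapses only on each one's plateau.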